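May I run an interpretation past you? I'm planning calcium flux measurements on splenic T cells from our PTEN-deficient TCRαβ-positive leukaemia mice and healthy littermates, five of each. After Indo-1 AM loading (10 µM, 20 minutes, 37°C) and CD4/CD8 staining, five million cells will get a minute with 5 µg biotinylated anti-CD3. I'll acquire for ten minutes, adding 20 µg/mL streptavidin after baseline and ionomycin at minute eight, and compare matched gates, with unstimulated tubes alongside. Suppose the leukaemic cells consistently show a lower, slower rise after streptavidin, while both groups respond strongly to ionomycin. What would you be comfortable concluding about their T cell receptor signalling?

Let's start with what Indo-1 sees, which is free cytosolic calcium. Could larger leukaemic cells load differently and hide a normal response? The ratio largely cancels cell size and dye content, and the strong ionomycin response shows that the dye can report a rise. The unstimulated tubes cover drift. A measurement failure large enough to blunt the curve is therefore unlikely.

Next we draw the chain from CD3 crosslinking through kinases and PLCγ1 to calcium release and entry. If everything inside were normal, could scarce surface CD3 give the same trace? It could, but these leukaemias are TCRαβ-positive, and that receptor reaches the surface together with CD3, so the antibody has a target. Nor should antibody run short: 5 µg is roughly four million molecules per cell, against tens of thousands of receptors. Lower receptor density could still contribute, but it would be one cause of weaker receptor signalling. It would mislead us only if we claimed that the defect must lie downstream.

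If responsiveness were intact, we would expect the same crosslinking to give a similarly prompt rise in matched gates. Any normal T cells remaining in the leukaemic gate would tend to shrink the difference.

So we can comfortably conclude that the leukaemic cells have a blunted, slower calcium response to TCR/CD3 crosslinking, while still responding to an ionophore. We haven't located the responsible step, tested other signalling branches or shown that PTEN loss causes it directly. Surface CD3 staining in a parallel aliquot and phospho-ZAP-70 or phospho-PLCγ1 measurements would be the next steps towards a mechanism.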